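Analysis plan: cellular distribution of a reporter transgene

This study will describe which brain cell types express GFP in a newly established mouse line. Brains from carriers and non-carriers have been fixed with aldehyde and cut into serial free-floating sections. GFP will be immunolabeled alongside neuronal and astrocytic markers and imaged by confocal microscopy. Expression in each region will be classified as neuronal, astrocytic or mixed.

No cell type will be classified as negative until heated and unheated neighboring sections have been compared. Routine staining can show neurons strongly while missing astrocytes that express GFP, probably through epitope masking, so mixed expression can pass for neuronal. Negative controls and penetration checks cannot reveal this error.

**Treatment.** Before blocking, alternate sections from every animal, including non-carriers, will be washed and held at 80°C for 15 minutes in 0.1 M Tris (pH 8.0) containing 50 mM glycine. Once cooled and rinsed, they will be stained and imaged exactly like their unheated neighbors, at settings that capture dim astrocytes.

**Outcome.** For each region and cell type, we will report double-positive cells divided by all marker-positive cells. Identically treated non-carrier sections will define thresholds. S100β will supplement GFAP in cortex.

**Decision rule.** Heated sections will determine the classification if heating increases this fraction, leaves non-carriers blank, and preserves morphology and markers. Because support for the step is limited and the size of its benefit is unknown, it will be omitted if the pairs show no gain.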